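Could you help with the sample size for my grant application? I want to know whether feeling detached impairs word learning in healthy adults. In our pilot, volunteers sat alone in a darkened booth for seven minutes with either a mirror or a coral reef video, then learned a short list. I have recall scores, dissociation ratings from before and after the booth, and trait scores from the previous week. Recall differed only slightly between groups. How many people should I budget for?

Most people would put the pilot's standardized difference, d, into n ≈ 16/d² per group, for 80% power at a two-sided 5% level. However, your d probably compares two inductions. Quietly watching scenery alone in low light makes average and high dissociators feel more unreal and detached. If that halved the recall gap, the formula would demand four times as many people.

Repair the comparison before fixing the budget.

1. Estimate the reef group's own change in depersonalization/derealization (DPDR) at low, average, and high trait scores. A rise means your small gap cannot show that dissociation matters little.
2. Pilot a control who reads a factual article in that booth, with equal lighting and time. Reading looks preferable, but the evidence is slim.
3. Rate DPDR and absorption separately at baseline, after induction, and after recall. Check that readers' DPDR stays level, even if they become absorbed.
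4. Keep learning immediate and brief, since the state can fade within about ten minutes.

Then calculate n from the smallest mirror-versus-reading difference worth detecting. Don't simply double your pilot effect, because any dilution for memory is unknown.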